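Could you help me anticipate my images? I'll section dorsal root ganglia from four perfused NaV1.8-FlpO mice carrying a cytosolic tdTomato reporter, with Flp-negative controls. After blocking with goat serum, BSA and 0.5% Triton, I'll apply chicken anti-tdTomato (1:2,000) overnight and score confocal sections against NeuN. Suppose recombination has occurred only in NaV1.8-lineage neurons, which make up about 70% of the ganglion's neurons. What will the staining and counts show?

I start with where the protein goes. Untargeted tdTomato spreads through the cell, so I expect filled somata, often with some nuclear signal, and labelled axons running between them. Perfusion fixation should retain it, and 0.5% Triton with an overnight incubation should give good antibody access in ordinary sections.

I wonder whether satellite glia, which wrap each neuron tightly, could contribute edge staining that I might assign to the neuron. That would require glial reporter expression or antibody background strong enough to mimic a filled soma. Recombination here is confined to neurons, the Flp-negative sections will reveal background, and confocal imaging readily separates a thin rim from filled cytoplasm. I would not expect this to move the count.

I also consider that NaV1.8-lineage neurons are mostly small, while large neurons appear in more sections. Counting every profile could pull the labelled share down noticeably, but scoring only NeuN-positive cells with a visible nucleus should leave a bias of roughly a few percentage points.

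So I expect about 70% of NeuN-positive neurons to be tdTomato-positive in each mouse, assuming efficient recombination, and essentially every labelled soma to be NeuN-positive. The images should show a mosaic of bright small and medium neurons, with some larger ones, among unlabelled neurons that are mostly large. Labelled fibres will lack NeuN, satellite glia should be dark, and Flp-negative ganglia should show only faint background or lipofuscin granules.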